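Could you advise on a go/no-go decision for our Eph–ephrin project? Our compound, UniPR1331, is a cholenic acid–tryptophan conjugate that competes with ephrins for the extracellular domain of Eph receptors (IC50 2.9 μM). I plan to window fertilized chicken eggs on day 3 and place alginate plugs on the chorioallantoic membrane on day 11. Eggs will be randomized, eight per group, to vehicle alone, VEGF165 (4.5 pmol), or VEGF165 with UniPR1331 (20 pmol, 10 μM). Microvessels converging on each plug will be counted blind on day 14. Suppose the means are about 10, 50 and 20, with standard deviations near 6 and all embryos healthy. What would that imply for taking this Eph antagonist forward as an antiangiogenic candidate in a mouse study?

VEGF raises the count from 10 to 50 vessels, and UniPR1331 removes 30 of those 40 induced vessels, an inhibition of about 75%. With eight eggs per group and standard deviations near 6, the difference has a standard error of about 3 and a 95% interval of roughly 24 to 36 vessels. The assay has a good window and the effect is large.

One concern is that an amphipathic steroid conjugate might reduce counts by damaging the membrane. However, the dose is only about 11 ng, and 10 μM is well below the concentrations at which bile acid derivatives usually act as detergents. Healthy embryos do not exclude local injury, but irritation tends to recruit vessels, and nonspecific damage is an unlikely explanation for this much inhibition.

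A second concern is attribution. The starting concentration is only about three times the IC50 and will fall as compound leaves the plug, although a lipophilic molecule may persist locally. Eph–ephrin signalling supports VEGF-driven sprouting, so an on-target effect is plausible, but direct interference with VEGF or VEGFR2 would give the same counts. At micromolar potency, such additional activity is a real possibility. It would change the description of the mechanism while leaving the antiangiogenic activity intact. A VEGF–VEGFR2 binding assay and an Eph-inactive analogue would help distinguish these explanations and can run alongside further work.

The result would support a go. UniPR1331 would have substantially inhibited VEGF-driven angiogenesis in living tissue without evident toxicity, which is reasonable grounds for a mouse study. That study should begin with tolerability and exposure measurements, checking that systemic dosing reaches active concentrations, and then measure vessel density and Eph phosphorylation. The compound can advance as an antiangiogenic candidate, with Eph blockade as the proposed mechanism.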